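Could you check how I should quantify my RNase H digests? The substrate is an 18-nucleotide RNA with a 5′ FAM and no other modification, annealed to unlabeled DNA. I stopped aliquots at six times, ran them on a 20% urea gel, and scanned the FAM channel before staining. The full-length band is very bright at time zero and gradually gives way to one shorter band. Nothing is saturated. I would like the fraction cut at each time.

Subtract the local background from the product band, P, and the full-length band, S, then calculate P/(P + S) for each lane.

This ratio needs a brightness correction when the intact strand also carries a quencher. With BHQ1, that correction must be measured in the gel, because denaturing electrophoresis can remove most of the quenching seen in solution. Your RNA carries only FAM, so both bands should be about equally bright per mole, and a strong starting band is expected. Go ahead and plot the ordinary ratio against time.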